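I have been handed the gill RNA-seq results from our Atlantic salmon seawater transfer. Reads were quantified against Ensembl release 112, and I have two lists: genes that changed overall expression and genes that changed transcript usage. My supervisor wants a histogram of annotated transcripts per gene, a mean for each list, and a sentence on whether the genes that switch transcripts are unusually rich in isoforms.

Before averaging, I need to know whether these counts are exact. This release appears to stop at ten transcripts per gene. A technical cap is suspected, though unconfirmed, so I should read ten as "ten or more". Taking it literally would shortchange the richer list most and probably narrow the gap.

I will tabulate distinct transcripts per gene across the unfiltered annotation to see the ending for myself. If it holds, my last histogram bar gets the label "10 or more", and I will report each list's share in that bar. Those genes then come out of every mean, including the background's, while staying in the expression analyses. My means will describe only genes with nine or fewer transcripts, and I cannot claim that they are less biased.

A gene needs two isoforms to switch, so the usage list needs a background that passed the same filters. I will run a permutation Wilcoxon test within expression strata, first without the tens and then with them tied at the top. If the answers disagree, my sentence will say that the finding rests on uncertain counts.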